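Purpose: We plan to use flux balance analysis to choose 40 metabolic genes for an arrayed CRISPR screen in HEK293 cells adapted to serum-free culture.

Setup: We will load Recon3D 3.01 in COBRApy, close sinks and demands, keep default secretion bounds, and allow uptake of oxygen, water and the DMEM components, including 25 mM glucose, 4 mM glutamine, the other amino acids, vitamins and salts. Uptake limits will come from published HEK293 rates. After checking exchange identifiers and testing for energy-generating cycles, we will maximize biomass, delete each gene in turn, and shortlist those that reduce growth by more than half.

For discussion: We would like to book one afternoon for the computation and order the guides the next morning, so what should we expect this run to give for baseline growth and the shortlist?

The medium we have specified is leaner than the one our cells grow in. DMEM was designed to be used with serum, and serum-free formulations replace that with supplements. Our list has no fatty acids, cholesterol, biotin or B12. Meanwhile, Recon3D grows readily as distributed because its open exchanges and sinks supply almost anything, and we are about to close those routes.

Biomass needs every one of its ingredients, so a single unreachable precursor gives zero growth. The model should be able to make cholesterol and nucleotides from what we supply. The phospholipids are more doubtful, since their pooled acyl chains may require essential fatty acids or intermediates previously supplied by a sink. We should therefore be prepared for a baseline of zero. We think that more likely than a sensible growth rate on the first run, though only solving this exact model will settle it.

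Our planned checks would not prevent this. Correct identifiers ensure that the listed nutrients enter, and the cycle test catches free energy, but neither shows that biomass can be made. Glucose and glutamine are unlikely to be the obstacle, and published uptake rates cannot replace a missing nutrient. The solver can also report an optimal solution at zero, leaving our deletion ratios undefined or dominated by numerical noise. Depending on the code, we could get no hits or nearly every gene.

Reopening all the sinks would restore growth but hide real dependencies. Even a narrow repair affects the shortlist, because supplying a lipid can make its synthesis genes look dispensable.

We should use the afternoon to establish the baseline first. If it is zero, we will test production of each biomass precursor with a temporary demand, then add only what our actual medium or an identified model gap justifies. Deletions can follow once growth is around 0.02 to 0.03 per hour, matching a doubling time of roughly a day to a day and a half. We should leave the guide order unbooked until we have that baseline and a shortlist computed from it.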